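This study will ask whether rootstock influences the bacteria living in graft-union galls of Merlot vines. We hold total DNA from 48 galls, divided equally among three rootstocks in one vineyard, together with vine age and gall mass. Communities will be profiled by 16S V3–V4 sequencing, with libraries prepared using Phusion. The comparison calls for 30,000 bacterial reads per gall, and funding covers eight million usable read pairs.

Because conventional primers would yield mainly chloroplast reads, we will align both host organelle genes and end the reverse primer on a conserved bacterial base that mismatches chloroplast. It will be synthesised with a phosphorothioate linkage between its final two bases. This protection is required because Phusion's proofreading is otherwise expected to remove the mismatch and let chloroplast amplify again.

Database coverage will be assessed with exact matching over the last five bases. Rootstock conclusions will exclude poorly covered groups, probably Cyanobacteria, Chloroflexi, Planctomycetes and Synergistetes.

Since evidence across laboratories is inconsistent, two extracts per rootstock will first be sequenced with conventional and modified primers. Bacterial, chloroplast and mitochondrial reads will be tallied against bacterial and host references. Persistent chloroplast will trigger a review of the mismatch, linkage and enzyme.

Only after near-complete suppression will we assume 30–90% bacterial reads, the balance being largely mitochondrial. Provisional capacity, with a 1.5-fold pooling margin, is 8,000,000 × 0.3 / (30,000 × 1.5), or 53 libraries. The lowest pilot fraction will replace 0.3 before pooling.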